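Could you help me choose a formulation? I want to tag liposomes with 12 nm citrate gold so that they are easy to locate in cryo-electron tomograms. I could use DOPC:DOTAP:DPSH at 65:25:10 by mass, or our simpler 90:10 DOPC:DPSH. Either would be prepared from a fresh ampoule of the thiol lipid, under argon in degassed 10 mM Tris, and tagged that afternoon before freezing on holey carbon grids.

The usual concern would be thiol oxidation, but fresh lipid used promptly under argon makes that unlikely. I would think more about how a charged label gets to its target. A target of matching sign pushes the label away before any linkage can form, and dilute buffer does little to soften the push.

In your simpler mixture, the phosphate on DPSH leaves the membrane negative, like the citrate on the gold. You would be likely to see particles lying apart from the vesicles, and would spend microscope time following markers that mark nothing.

Take the DOTAP formulation. A thiol by itself is an unreliable way to catch citrate gold, whereas a cationic membrane draws it in close enough to bond. Check for a zeta potential around +38 mV at pH 7, then add 100 µL of extruded vesicles (3 mg/mL) to 220 µL of stirring gold (about 1 mM in atoms) and allow two hours at room temperature. Freeze grids once light scattering shows a Z-average roughly 15–45 nm larger than that of untagged vesicles, with no extra peak from loose gold or clumps.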